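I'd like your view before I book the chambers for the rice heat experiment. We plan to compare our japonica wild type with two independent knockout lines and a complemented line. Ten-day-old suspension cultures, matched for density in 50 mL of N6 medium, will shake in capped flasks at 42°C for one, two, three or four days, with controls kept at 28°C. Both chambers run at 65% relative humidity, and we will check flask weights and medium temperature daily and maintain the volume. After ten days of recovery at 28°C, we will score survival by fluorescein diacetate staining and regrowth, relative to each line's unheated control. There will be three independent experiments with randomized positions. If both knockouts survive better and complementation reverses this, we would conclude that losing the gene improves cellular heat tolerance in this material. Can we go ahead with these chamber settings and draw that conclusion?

Your cells will be submerged in capped flasks, so the chamber humidity has little direct bearing on them. In whole plants, 65% humidity would affect transpiration and leaf cooling, and a knockout could seem tolerant merely by staying cooler. That route is absent here. Air at 42°C is more drying at the same relative humidity, but your weighing, volume correction and medium temperature checks cover concentration of the medium and any cooling. I see no reason to change the settings.

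The genetic design is also sound. Cultured lines can drift, but two independent knockouts with reversal by complementation make an unrelated mutation or culture quirk unlikely. Randomized positions and three experiments deal with chamber gradients and an unusual batch. Warm medium holds less oxygen, but shaking and matched volumes and densities make that a shared part of the treatment.

The point that needs more thought is what the flask contains after ten days of recovery. By then it holds original survivors, their descendants and whatever dead cells have not broken up. Fluorescein diacetate cannot tell a survivor from its offspring, so a few survivors dividing quickly could resemble many dividing slowly. Comparing each line with its unheated control helps with ordinary growth differences, although that correction weakens if the controls have reached a plateau while the heated cultures are still growing.

How much does that matter for your claim? It would matter if you reported the result as the percentage of cells that lived through the heat. But retaining the ability to recover and divide is a reasonable meaning of cellular heat tolerance, and the delay avoids counting doomed cells that still have esterase activity. Your four exposure lengths also help. Faster growth alone might improve the score after mild damage, but it is much less likely to explain knockouts regrowing after an exposure from which the wild type never recovers.

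So yes, book the chambers and go ahead as planned. If the predicted pattern holds across the three experiments, I would be fairly confident in your conclusion for these suspension cultures. Just describe the endpoint as viability and regrowth after recovery, since it includes both survival and subsequent division.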